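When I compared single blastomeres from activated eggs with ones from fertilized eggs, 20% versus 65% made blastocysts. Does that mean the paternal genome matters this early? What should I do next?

Not on that evidence alone. Assuming these are mouse embryos, diploid parthenotes usually form blastocysts well, and the major consequences of lacking a paternal genome appear after implantation. A subtler early effect is possible, but I'd check these explanations first, in this order:

- Your parthenotes may be haploid, which could account for the whole gap. Activate in calcium-free medium with 10 mM strontium and 5 µg/ml cytochalasin B for 4 to 6 hours, wash thoroughly, and keep only eggs with two pronuclei and no second polar body.
- The medium may not suit them. Split 2-cell parthenotes can fail in KSOM with amino acids even when intact parthenotes and split fertilized embryos do well. This may vary between labs, so compare your medium with a single-step human IVF medium such as SAGE 1-Step, using about 25 parthenote pairs in each.
- Aged eggs or weak activation can allow cleavage but compromise later development. Collect about 14 to 16 hours after hCG and activate promptly.
- The parthenotes may have had harsher handling, including longer in culture if the fertilized embryos were flushed at the 2-cell stage. Use IVF controls from the same egg pool, split both groups at the same interval after cleavage, and minimize time in acid Tyrode's and calcium-free medium.

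The most useful next experiment is to culture intact, zona-free but unsplit, and split embryos of both types side by side. Aim for about 30 embryos per group in each of three runs, with zona-free embryos and blastomeres in individual drops or microwells.

If intact parthenotes fall well below 70 to 80% blastocysts, fix ploidy or activation first. If they fail only once the zona is off, change the removal method or culture conditions. If only the split ones suffer, try the second medium before concluding that parthenotes have less tolerance for halving, then count cells and stain for CDX2 and SOX2. Score again a day later to distinguish delay from arrest, and account for sister pairs and runs in your statistics, since sisters aren't independent.

If the gap survives all that, use pronuclear transfer to compare gynogenetic embryos with similarly reconstructed biparental controls. Both start from fertilized eggs, so this separates the paternal genome from the effects of artificial activation.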